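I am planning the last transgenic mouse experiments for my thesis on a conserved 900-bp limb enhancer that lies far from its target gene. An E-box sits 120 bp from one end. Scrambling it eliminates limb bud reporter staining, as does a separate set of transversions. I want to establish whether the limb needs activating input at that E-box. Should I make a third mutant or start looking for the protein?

Spend the next injections on removing that end of the enhancer. A third substitution could simply repeat a local disturbance that inactivates the whole element, making a dispensable input look essential.

Cut off, for example, 180 and 260 bp. Two endpoints help because the deeper cut may lose other inputs. Run full-length and substituted enhancers alongside, counting expressing embryos among all transgenics and grading location and intensity separately in forelimbs and hindlimbs.

Loss with both truncation and substitution supports activation, though the cuts take neighboring sites too. Preserved expression calls for two follow-ups.

First, reverse a 50–80 bp segment containing the E-box, with and without the scramble, then shift the breakpoints to check junction effects. A working control and a rescued mutant point toward context-dependent disruption, although that mechanism is inferred from little evidence.

Second, particularly if reversal rescues nothing, mutate neighboring motifs individually and combined with the scramble. Elevated or recovered expression suggests that you deleted an activator–repressor pair.

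Even a fully active truncation may fail at long range, so conclusions about your distant gene require editing the native enhancer.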